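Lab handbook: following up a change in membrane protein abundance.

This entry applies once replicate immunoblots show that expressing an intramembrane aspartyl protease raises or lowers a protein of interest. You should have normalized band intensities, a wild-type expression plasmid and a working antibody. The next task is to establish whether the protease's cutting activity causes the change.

Most people first mutate a catalytic aspartate. That can also disrupt protective binding to an uncleaved partner, and mutating the other aspartate repeats the ambiguity.

1. Transfect vector, wild type, both aspartate mutants and a PAL-motif mutant, which can stop cleavage with the aspartates intact. Include an active mutant altered near an aspartate to reveal local disturbance.
2. Check expression, localization and cleavage of a known substrate, because a PAL substitution may leave residual activity.
3. Calculate R = (mutant − vector)/(wild type − vector) with its uncertainty, because a nonsignificant difference does not show equivalence.
4. Co-immunoprecipitate, correcting for target recovery so that abundance does not masquerade as binding. A related protease from the same compartment controls for specificity.
5. Read the inactive mutants together. R near one for any of them makes proteolysis dispensable. If all lose the effect while binding persists, proteolysis is favored. If all lose both, leave the question open.

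This approach rests on one overexpressed protease and partner, so verify that your own PAL mutant still binds.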